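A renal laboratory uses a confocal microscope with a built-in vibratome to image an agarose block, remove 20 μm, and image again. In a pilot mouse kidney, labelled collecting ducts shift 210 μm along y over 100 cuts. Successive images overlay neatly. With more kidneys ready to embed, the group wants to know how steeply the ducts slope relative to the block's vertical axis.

**1. The usual calculation gives arctan(210/2000), or 6°. What is wrong with it?**

It assumes that the planes share an origin. Creep of about 2 μm per cut could produce the whole slope while neighbouring images still agree. Registering on tissue cannot distinguish that creep from oblique ducts.

**2. What should go into the next blocks?**

Surround each kidney with fluorescent agarose beads about 90 μm across, aiming for a few hundred per plane. Each spans several sections, and every slice through a sphere has the same lateral centre, so movement of that centre reveals misalignment.

**3. How is the real slope recovered?**

Fit each bead's centre and its uncertainty σ, then match nearest neighbours across consecutive sections. For bead b in planes i and j, write r = (y_bi − y_bj) − (d_i − d_j). Find all offsets d together by minimising Σr²/(σ_bi² + σ_bj²), holding one at zero, and repeat for x. The tilt is arctan[(Δy − Δd_y)/Δz]. Drift on this instrument is unknown, so plot the offsets against depth and confirm that beads excluded from the fit stand upright after correction.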